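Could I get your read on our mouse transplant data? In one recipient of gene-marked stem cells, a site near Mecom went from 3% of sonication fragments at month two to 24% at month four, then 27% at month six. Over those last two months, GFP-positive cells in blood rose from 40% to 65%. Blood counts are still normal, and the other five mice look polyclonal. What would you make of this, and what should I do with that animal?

This looks like real clonal expansion, probably from insertional activation of Mecom (Evi1), without evidence of leukaemia yet. The plateau is misleading because fragment share only describes marked cells. Multiplying by GFP positivity suggests growth from roughly 10% to 18% of blood cells, assuming single copies. Shear-point saturation could be hiding more, as large clones run out of distinct fragment lengths. Suspect it if the site's share of UMIs or raw reads is much higher, though reads carry PCR bias.

I'd keep the mouse, with weight and condition checks twice weekly, and counts, a smear and lineage flow every two to four weeks. Run junction ddPCR on stored and fresh DNA to establish the clone's true size.

Agree endpoints with your vet now, and euthanise for cytopenias, leukocytosis, blasts, splenomegaly or declining condition. Collect marrow and spleen for histology and Evi1 expression, and freeze viable cells for secondary transplants. Five polyclonal mice don't clear the vector, so report this one.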